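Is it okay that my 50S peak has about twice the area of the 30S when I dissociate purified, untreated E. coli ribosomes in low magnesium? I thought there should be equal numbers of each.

Yes, that's just what equal numbers should look like. Your detector at 254 or 260 nm mostly measures RNA, and a 50S subunit contains about twice as much as a 30S. The 23S and 5S rRNAs total roughly 3,020 nucleotides, against about 1,540 for 16S, so an equimolar mixture gives an area ratio close to 2:1.

To compare particle numbers, divide each baseline-corrected area by its RNA length. For collected fractions, the usual conversions are about 70 pmol per A260 unit for 30S, 36 pmol for 50S and 24 pmol for 70S, reading against a blank of matching sucrose buffer.

Go ahead and collect them. If you recombine the subunits later, use two A260 units of 50S for each unit of 30S to get a 1:1 mixture, since equal absorbances would give you a twofold excess of 30S.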